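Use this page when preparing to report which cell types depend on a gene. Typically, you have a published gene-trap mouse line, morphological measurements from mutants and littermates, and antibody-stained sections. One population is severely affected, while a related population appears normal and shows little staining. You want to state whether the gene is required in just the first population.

1. Treat the normal population as unresolved. Traps usually retain coding exons, and splicing past the cassette can protect a whole cell type despite severe defects elsewhere.
2. Make a germline deletion, because necessity is tested by removing all function. Cross males carrying a floxed, essential early exon to Sox2-Cre females, backcross about five generations to lose Cre and standardize the background, then intercross.
3. Demonstrate protein loss by western blot with a validated antibody or tag, since genotyping confirms only the DNA change.
4. Compare deletion, trap and wild type for every population and readout. Match age and background so that differences reflect the allele, and separate heterozygotes because dosage can matter.
5. Assay normal transcript and full-length protein in the trap, since a milder phenotype only suggests residual function.
6. Retest the unstained population across development by tagged allele or single-cell sequencing. Image whole cells, because a section can miss localized protein.
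7. Claim selectivity only if the deletion also spares that population. Keep any trap that matches the deletion, as some are true nulls.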